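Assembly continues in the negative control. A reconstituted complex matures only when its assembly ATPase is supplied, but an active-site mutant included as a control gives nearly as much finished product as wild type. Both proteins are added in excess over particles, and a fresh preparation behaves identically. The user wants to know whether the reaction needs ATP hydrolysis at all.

Most people would first repeat a phosphate-release assay and, seeing nothing, dismiss hydrolysis. However, the mutant may cleave one ATP and keep the products, which could be enough for one particle. Incubate mutant complexes with limiting alpha-labelled ATP, denature them and measure ADP, including what was bound, against an enzyme-free blank. Then compare maturation of stalled particles in buffer, ATP and AMP-PNP. Analogue-driven maturation suggests that binding is sufficient, but failure may reflect poor mimicry. Until then, record only that repeated turnover seems unnecessary.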